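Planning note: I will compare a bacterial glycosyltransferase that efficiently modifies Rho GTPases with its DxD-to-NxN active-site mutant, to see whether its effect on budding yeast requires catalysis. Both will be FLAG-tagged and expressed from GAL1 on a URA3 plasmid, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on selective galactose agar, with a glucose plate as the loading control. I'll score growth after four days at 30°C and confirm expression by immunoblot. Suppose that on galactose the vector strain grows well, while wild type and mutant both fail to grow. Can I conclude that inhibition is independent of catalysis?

Let's start with what the plates establish. The vector strain grows on galactose, so we can dismiss a bad medium or a host that cannot use the sugar. The glucose plate covers unequal loading, and three transformants make a stray host mutation unlikely. We can therefore accept that expressing either protein inhibits growth.

To get from there to independence from catalysis, we need the mutant to be effectively inactive inside the cell. The DxD motif coordinates the metal ion and nucleotide sugar, and replacing its aspartates usually cuts activity by orders of magnitude, but not necessarily to zero. We are then expressing that protein from one of yeast's strongest promoters for four days. Its likely targets include Rho1 and Cdc42, which are essential and of modest abundance, and the modification is covalent, probably with nothing to reverse it except protein replacement.

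Suppose, purely for illustration, that the efficient wild type makes ten thousand times more activity than is needed to stop growth. A mutant weakened a thousandfold would still be tenfold over the threshold, and both rows would be blank. Our fivefold dilutions would not reveal the difference, because they vary the number of cells while leaving the dose per cell unchanged. The FLAG blot would show that the protein is present without telling us whether it is active.

We could also get blank rows if the mutant sequesters GTPases, disrupts membranes or is otherwise toxic when abundant. Even then, the wild type might act through catalysis at much lower levels. With both readouts saturated, we cannot separate these explanations.

So we should not draw that conclusion, because there is a real risk that residual catalysis is stopping growth. We should repeat the comparison with graded expression, for example from an estradiol-controlled promoter at matched protein levels, and test for Rho modification at the lowest dose where the mutant inhibits. Similar dose responses without detectable modification by the mutant would support independence, whereas a much more potent wild type would show that catalysis matters.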